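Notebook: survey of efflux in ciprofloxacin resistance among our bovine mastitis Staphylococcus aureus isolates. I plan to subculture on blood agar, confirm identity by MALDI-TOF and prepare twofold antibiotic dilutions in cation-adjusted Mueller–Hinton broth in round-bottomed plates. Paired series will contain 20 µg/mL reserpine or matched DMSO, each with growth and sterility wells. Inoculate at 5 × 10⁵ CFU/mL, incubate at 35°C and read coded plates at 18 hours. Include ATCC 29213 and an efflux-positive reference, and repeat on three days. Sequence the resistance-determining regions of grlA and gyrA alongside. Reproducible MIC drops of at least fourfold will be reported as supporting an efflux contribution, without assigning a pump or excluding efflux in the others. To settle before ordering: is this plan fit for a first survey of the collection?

My first question is whether there is enough reserpine to last the assay. At 20 µg/mL it is roughly 33 micromolar, or about 2 × 10¹⁶ molecules per millilitre. Even a grown culture of a billion cells per millilitre, with a generous ten thousand pumps each, would offer roughly two thousand times fewer targets. Depletion by pump binding is therefore implausible, and the concentration is in the range needed to inhibit NorA. Reserpine is poorly soluble, so the free concentration could be lower, but the efflux-positive reference tests whether enough remains active under these exact conditions.

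Could reserpine instead suppress growth and imitate efflux inhibition? This dose is normally well below what inhibits S. aureus, and each isolate has growth wells with reserpine and with matched DMSO. Reaching visible growth takes roughly eight to ten doublings, or perhaps five hours. An 18-hour incubation leaves ample room for mild slowing, so that alone is unlikely to create a fourfold shift.

Next I compare the expected signal with the resolution. Efflux commonly changes ciprofloxacin MICs by roughly twofold to eightfold, while broth dilution varies by about one twofold step. A reproducible fourfold threshold will miss some small contributions, as well as pumps insensitive to reserpine, but the plan explicitly avoids calling those isolates efflux-negative. Target mutations need not hide the effect, because reducing intracellular drug multiplies the concentration required even when the target is less sensitive. Sequencing grlA and gyrA will help explain the resistance that remains.

Finally, milk components could bind reserpine or ciprofloxacin, but subculture and dilution into defined test conditions make carryover negligible. Cations in the broth affect both series equally, and ATCC 29213 checks the antibiotic's potency.

I would go ahead as planned. The main remaining risk is undercounting modest or reserpine-insensitive efflux, which the proposed wording already allows for. I am fairly confident that this is fit for a first survey of the collection.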